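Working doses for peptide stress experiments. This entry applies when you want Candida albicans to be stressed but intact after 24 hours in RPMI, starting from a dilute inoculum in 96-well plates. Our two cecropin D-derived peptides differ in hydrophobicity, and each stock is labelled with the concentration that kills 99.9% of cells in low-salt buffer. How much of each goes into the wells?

1. Titrate each peptide separately under your experimental conditions, with untreated wells. One shared salt correction fails: the more hydrophobic peptide inhibits growth by 90% at its labelled concentration, while its analogue needs about 30 times its own.
2. Use twofold dilutions across 0.4–100 μM, reaching below the label, where the first peptide's sublethal dose lies.
3. Read XTT reduction and try doses below 90% inhibition, since you want a partial effect.
4. Stain with Sytox Orange, because inhibited cells may be leaky. Choose a partly inhibitory dose with mostly intact membranes.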